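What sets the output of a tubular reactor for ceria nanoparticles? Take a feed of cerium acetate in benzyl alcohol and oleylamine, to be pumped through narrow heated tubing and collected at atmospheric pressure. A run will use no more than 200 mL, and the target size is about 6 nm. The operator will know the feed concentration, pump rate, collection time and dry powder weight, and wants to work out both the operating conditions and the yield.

Begin with the cerium balance. Oxide output equals c × Q × M × Y, where c is the cerium concentration, Q is the precursor flow rate, M is 172 mg/mmol for ceria and Y is the fractional yield.

First, fix c. Dry cerium(III) acetate hydrate at 130 °C for 10 min, and stir 1.4 mmol at room temperature with every 21 mL of benzyl alcohol and 9 mL of oleylamine. This gives about 0.047 mmol/mL.

Second, keep Q from falling to zero, which matters more than any other term. This mixture clogs the reactor if it is the sole feed, whereas with water alongside it keeps moving. Use a peristaltic pump to combine precursor at 2 mL/min with water at 1.5 mL/min in an unheated T-fitting. Water carries no cerium, so Q remains 2 mL/min.

Third, supply heat. Lead the stream through 1 mm fluoropolymer tubing, allowing 3 m at 120 °C, 3 m at 180 °C and 3 m at room temperature. Secure the end in a vented receiver behind a shield in a fume hood. The water splits the feed into droplets and boils. The idea that steam pressure helps clear the tube is a conjecture, and the balance does not rely on it.

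Fourth, recover the solid by washing three times with ethanol and cyclohexane and drying under vacuum at room temperature.

Finally, solve for Y. The ceiling, c × Q × M, is about 16 mg of ceria per minute. The powder also comes to roughly 16 mg per minute, but about a fifth is water, organics and carbonate. Thus Y = m × f / (c × Q × M × t), where m is powder mass, t is collection time and f is the fraction left after thermogravimetric heating. Expect a value near 0.8.

Operate with the water boiling, and report the corrected yield.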